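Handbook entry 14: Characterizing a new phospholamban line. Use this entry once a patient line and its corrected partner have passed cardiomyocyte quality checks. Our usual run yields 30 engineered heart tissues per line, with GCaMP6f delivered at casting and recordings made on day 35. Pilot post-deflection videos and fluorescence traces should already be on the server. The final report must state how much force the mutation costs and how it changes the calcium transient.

1. Cast ten untransduced, ten empty-vector and ten sensor tissues per line, matching viral doses, and repeat across batches. Weeks of Ca²⁺ binding by GCaMP can strengthen mutants while weakening controls, so equal expression can still hide much of a deficit.
2. Match age, pacing and bath Ca²⁺, since each affects force. Calculate R = mean mutant force / mean control force for each arm. **Report 1 − R from untransduced tissues.**
3. Compare empty-vector with untransduced tissues to reveal transduction effects.
4. Calculate I = R(sensor) / R(empty vector), because values above one indicate masking. Take its interval from the genotype-by-vector interaction on log force, accounting for batch. Pool only if it excludes meaningful distortion.
5. Plot absolute forces, since ratios cannot separate mutant rescue from control impairment.
6. Cross-check transients, including time to 80% decay, in sensor-free cells briefly loaded with Fura-2, because the imaged tissues may be partly rescued.

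Evidence for this bias comes from one patient background. Drop the extra arms once step 4 excludes a meaningful interaction in your system.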